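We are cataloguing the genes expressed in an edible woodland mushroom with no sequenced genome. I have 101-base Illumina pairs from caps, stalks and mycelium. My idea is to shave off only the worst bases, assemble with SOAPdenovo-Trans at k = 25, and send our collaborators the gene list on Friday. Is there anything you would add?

Your Friday list could be badly incomplete, with BUSCO recovery around half what stricter cleaning would allow. Barely trimming suits Trinity and Trans-ABySS, where it adds a few genes. For SOAPdenovo-Trans, correct with Rcorrector, remove adapters in Trimmomatic, and set SLIDINGWINDOW:4:15 MINLEN:30, even at the price of nearly a quarter of your reads. Then try k = 21 and a multiple-k assembly, which can tie with or outperform Trinity on such input. Your fungus may behave differently from plants, so run Trinity too and compare completeness before sending anything.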